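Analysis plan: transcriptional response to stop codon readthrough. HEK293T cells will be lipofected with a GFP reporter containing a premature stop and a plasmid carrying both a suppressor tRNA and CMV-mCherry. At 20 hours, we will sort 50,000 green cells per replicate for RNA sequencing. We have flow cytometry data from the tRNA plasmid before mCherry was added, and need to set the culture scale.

The earlier data could badly overestimate yield. A strong Pol II cassette sharing a plasmid with a Pol III tRNA gene can cut the readthrough-positive fraction severalfold, to under 2%, whether tandem or convergent. Normal mCherry and bright remaining green cells can conceal this. We will therefore supply mCherry on a separate plasmid. Because evidence is limited, we will pilot that mixture against the original and combined plasmids at equal copy numbers, scoring green cells among all live cells at 20 hours. Each harvest will be 50,000 / (measured fraction × recovery).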